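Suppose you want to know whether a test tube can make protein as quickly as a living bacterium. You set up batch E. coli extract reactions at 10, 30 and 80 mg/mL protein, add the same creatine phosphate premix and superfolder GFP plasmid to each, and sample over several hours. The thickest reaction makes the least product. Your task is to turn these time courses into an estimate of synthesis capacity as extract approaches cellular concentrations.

The best concentration of nucleoside triphosphates, or NTPs, rises with the concentration of extract. Leave them at the standard level and your thickest reaction can lose most of its yield, which magnesium alone will not restore. Your estimate would then reflect the recipe's limits.

Start by measuring extract protein, excluding RNA, and work in final mg/mL. Make the NTPs a separate stock. We call 1 mM each of ATP and GTP, plus 0.67 mM each of CTP and UTP, 1×.

Now comes the step that matters most. Test 1×, 2× and 3× at every extract level, including the dilute one. Use 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and about 14 mM added magnesium. Expect around 2× to suit the densest reaction, and possibly less in the middle. High NTPs inhibit dilute extract, so its optimum will not transfer. If yield keeps rising, go toward 6×, and if you change energy source, redo the grid.

Then retune magnesium around the winner. Count the extract's carryover, and remember that each 1× brings about 3.3 mM of nucleotide that binds magnesium.

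Thick extract autofluoresces, so run unboiled samples on SDS-PAGE and compare the fluorescent band with purified standards on that gel. Confirm on different days that extra NTPs help and that the optimum moves upward. Only then estimate capacity, from the optimized time courses. Expect yield to recover toward the ordinary reaction's, with little beyond.

For faster synthesis, dialyze through a 10 kDa membrane against about 30 volumes of stirred feed. Titrate afresh, since dialysis lowers the NTP requirement.

Why does this work? The mechanism is unsettled. ATP or ADP alone also helps, so a shortage of transcription substrates is unlikely. Nucleotide consumption and ATP's ability to keep proteins soluble may both contribute. The evidence is limited to one way of making extract and one reporter, so check these numbers yourself, especially with T7 transcription, and do not assume they hold in purified systems.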